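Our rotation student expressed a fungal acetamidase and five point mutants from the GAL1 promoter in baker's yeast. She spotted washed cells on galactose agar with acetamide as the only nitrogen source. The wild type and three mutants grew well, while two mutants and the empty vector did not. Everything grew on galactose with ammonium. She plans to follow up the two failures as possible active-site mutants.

She should proceed. Strong induction can conceal a catalytic defect when the product is needed only in traces, as biotin is, because plenty of feeble enzyme then suffices. These yeast must obtain all their nitrogen through the acetamidase, which demands substantial flux, so the induced plates are an appropriate test. The three mutants that grow well probably retain their catalytic residues. She should purify the other two, check their folding, and compare their activity with the wild type's, since unstable proteins would also fail.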